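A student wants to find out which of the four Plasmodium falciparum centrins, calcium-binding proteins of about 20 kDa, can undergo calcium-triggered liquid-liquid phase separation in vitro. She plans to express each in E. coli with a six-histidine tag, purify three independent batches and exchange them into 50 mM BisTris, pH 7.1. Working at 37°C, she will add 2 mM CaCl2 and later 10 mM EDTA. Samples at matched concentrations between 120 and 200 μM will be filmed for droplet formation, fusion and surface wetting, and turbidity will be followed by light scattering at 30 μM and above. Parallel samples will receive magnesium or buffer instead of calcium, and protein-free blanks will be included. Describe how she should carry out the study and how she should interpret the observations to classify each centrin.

Let's start with what could fool us. The histidine tag binds metals, so could it create or suppress condensation? It would have to compete for calcium or appreciably shift the protein's self-association. Histidines bind nickel and zinc well but calcium very poorly, and they are mostly uncharged at pH 7.1. The tag might nudge a threshold, but is unlikely to create a calcium-specific switch. Leftover nickel is easily removed with EDTA before buffer exchange.

Next, do we have enough calcium? At 200 μM protein we have at most 0.8 mM EF-hand sites. BisTris binds some calcium weakly, but 2 mM should still fill the functional sites, and 10 mM EDTA will strip them.

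So we can proceed as planned. We check each batch for purity, spin out aggregates, match concentrations and record a baseline at 37°C. We add calcium, magnesium or buffer, film both the solution and the glass surface, then add pH-adjusted EDTA. Alongside, we follow scattering from 30 μM upward against the blanks to bracket each threshold.

We call a centrin positive if calcium produces round droplets that fuse and wet the surface, with turbidity that EDTA reverses and that the controls lack. Irregular, non-fusing particles indicate aggregation, so turbidity alone is insufficient. Droplets that fuse initially but later resist EDTA suggest phase separation followed by hardening. An equal magnesium response indicates a general divalent-cation effect. If a sample stays clear, we score it negative up to 200 μM under these conditions.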